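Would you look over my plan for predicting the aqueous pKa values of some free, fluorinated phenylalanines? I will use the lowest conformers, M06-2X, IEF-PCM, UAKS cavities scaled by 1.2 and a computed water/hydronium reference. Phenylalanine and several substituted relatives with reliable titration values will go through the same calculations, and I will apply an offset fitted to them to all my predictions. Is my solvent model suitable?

Yes, IEF-PCM suits this plan. Those cavities and that reference cause trouble when the raw amino acid pKa values are reported directly, because they average some two units above experiment. That is when D-PCM with escaped-charge compensation is worth using. You are fitting an offset to measured relatives, which absorbs the shared bias whatever its origin. After such a fit, D-PCM no longer has the advantage.

Optimize the standards and targets with IEF-PCM and `6-31+G*`, then obtain M06-2X/`6-311++G**` energies, also with IEF-PCM. Hold the cavity, surface and reference fixed across all compounds so that the calibration applies to the targets.

Convert each free energy of proton transfer to water into a raw value with ΔG/(2.303RT) − 1.74. For the standards, average the measured pKa minus the raw pKa, and add that average to each target's raw value. Use the scatter left among the standards as a guide to the uncertainty.

C-PCM would also be suitable if calibrated in the same way, but you have no need to change. Go ahead with IEF-PCM and your fitted offset.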